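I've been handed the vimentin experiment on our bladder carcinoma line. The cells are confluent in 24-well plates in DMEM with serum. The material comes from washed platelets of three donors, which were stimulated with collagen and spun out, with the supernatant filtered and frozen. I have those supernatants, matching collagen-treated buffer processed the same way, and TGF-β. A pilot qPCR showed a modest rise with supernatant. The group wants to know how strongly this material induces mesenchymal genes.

Could the medium be making that rise look smaller than it is? That is a concern when intact washed platelets go into DMEM. Its roughly 1.8 mM calcium probably lets them activate before they reach the tumor cells, and in that case I would titrate EGTA, added just ahead of the platelets, before trusting a weak response.

But I am adding filtered supernatant. These platelets were activated deliberately and then removed, so nothing remains that could activate too early. Chelation would serve no purpose here, and it could loosen junctions or detach cells. Ordinary DMEM is right.

I'll replace the medium and add equal volumes of supernatant or matched buffer, with 20 ng/mL TGF-β in separate wells as the positive control. I'll collect RNA at 18–20 hours, normalize vimentin to stable reference genes, and calculate each donor's fold change over buffer. Baseline expression will go beside those numbers, since a high starting level limits the fold rise. If the induction is still modest, I'll report it as modest.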